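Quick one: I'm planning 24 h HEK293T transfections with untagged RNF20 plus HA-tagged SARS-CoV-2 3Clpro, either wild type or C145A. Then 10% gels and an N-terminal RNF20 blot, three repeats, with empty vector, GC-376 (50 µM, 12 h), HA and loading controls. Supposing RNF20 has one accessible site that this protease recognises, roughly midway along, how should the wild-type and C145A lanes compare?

Your antibody should see both intact RNF20, at roughly 120 kDa, and the N-terminal product of a midpoint cut, at roughly 60 kDa. A 10% gel separates those comfortably. C145A lacks the catalytic nucleophile, so it may bind RNF20 but won't cut it.

One possible complication is that active 3Clpro can depress expression from co-transfected plasmids, weakening the full-length band without cleaving it. That could exaggerate the loss, but it wouldn't create a discrete fragment of the predicted size. The fragment could also be degraded, although it would have to disappear very quickly to be invisible with both proteins overexpressed. It retains the original N-terminus, so there is no particular reason to expect that.

I'd expect the wild-type lane to show less full-length RNF20 and one new band at roughly 60 kDa, with the C-terminal half undetected. The C145A lane should resemble empty vector, with a strong full-length band and no such fragment. GC-376 should shift the wild-type pattern towards C145A, though some fragment made before the 12-hour treatment may persist. Cleavage needn't be complete, so treat the new band as your main evidence.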